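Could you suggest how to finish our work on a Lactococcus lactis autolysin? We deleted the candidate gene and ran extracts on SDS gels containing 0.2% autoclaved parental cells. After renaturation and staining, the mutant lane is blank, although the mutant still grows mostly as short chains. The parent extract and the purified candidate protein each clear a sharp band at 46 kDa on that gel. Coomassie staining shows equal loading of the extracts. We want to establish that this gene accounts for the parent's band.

Most people would complement the deletion and repeat the same gel, and that is the right plan. A poorly cross-linked substrate from the same background is worth making when you seek an enzyme too weak to clear normal walls. Your purified protein already clears parental cells, so your substrate can detect it. Run the parent, mutant, empty-vector control and complemented mutant together, and look for the band to return. If it does, assign it to your gene, without claiming that the blank lane excludes other hydrolases.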